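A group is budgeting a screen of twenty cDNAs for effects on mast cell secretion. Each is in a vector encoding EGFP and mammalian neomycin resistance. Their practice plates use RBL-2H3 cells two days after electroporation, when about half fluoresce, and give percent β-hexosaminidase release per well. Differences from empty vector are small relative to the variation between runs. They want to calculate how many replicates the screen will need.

The replicate count depends on how a well produces its signal. Suppose a fraction f of cells expresses the construct and releases R + d, while the rest release R. With similar enzyme content per cell, the well reads f(R + d) + (1 − f)R = R + fd.

The observable effect is therefore fd. At constant noise, the required replicates scale as 1/(fd)². Budgeting from the practice plates accepts f near 0.5, whereas raising it toward 0.9 would cut replication to roughly a third.

That rise is possible without making stable lines. Give all cultures, including vector controls, 0.6 mg/ml G418 between hours 24 and 48 after electroporation. Then wash, plate equal numbers of living cells, sensitize and stimulate.

If the positive fraction is p without selection and q with it, and positive cells all survive, the relative yield is p/q. Expect to lose nearly half, and prepare at least double.

Evidence covers only one line and dose, so measure p and q by flow cytometry. Calculate the final replicate number from the noise in selected pilot wells, including a known enhancer.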